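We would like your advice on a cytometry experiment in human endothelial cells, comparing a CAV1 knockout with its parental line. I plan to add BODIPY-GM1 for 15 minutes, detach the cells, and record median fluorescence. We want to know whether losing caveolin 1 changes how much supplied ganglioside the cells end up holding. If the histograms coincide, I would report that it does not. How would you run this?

Add a long incubation, because coinciding histograms at 15 minutes would speak only to early uptake. In some immortalized mouse embryonic fibroblasts, caveolin 1 knockouts look normal that early but accumulate added glycosphingolipid in late endosomes or lysosomes after hours. Reports from different labs conflict, and the effect has not been established in endothelial cells, so begin with a pilot.

1. Load both lines with 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C. Wash, then chase for 1 hour at 37 °C.
2. Prepare samples for binding on ice and for your 15-minute uptake. If these match, grossly unequal labeling is unlikely, although a slight difference in entry could grow over hours.
3. Run every condition on the cytometer with identical settings. Gate on live single cells and subtract each line's unstained background. This measures fluorescence from supplied probe, and does not measure native ganglioside.
4. Image sister dishes live with 20 nM LysoTracker Deep Red. This matters because two cells can be equally bright while holding the lipid in different places. Have someone unaware of genotype score the fraction of BODIPY signal overlapping LysoTracker in each cell, after both short and long labeling.
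5. Look for extra overlap in the knockout that appears only after long loading. With comparable labeling, an early difference or none at all gives you no grounds to assume a late sorting defect.
6. If the late difference appears, test it without the tag. Load 5 µM unlabeled GM1 with 0.2% BSA for 3 hours at 37 °C, stain with 0.5 µM Nile red and 20 nM LysoTracker Deep Red, and compare lysosomal inclusions against unloaded cells. Then restore caveolin 1 near its natural level to confirm its role.

Base your statement about retained ganglioside on the long-load samples, and take cytometry alone into the larger experiment only if it tracks what the microscope shows.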